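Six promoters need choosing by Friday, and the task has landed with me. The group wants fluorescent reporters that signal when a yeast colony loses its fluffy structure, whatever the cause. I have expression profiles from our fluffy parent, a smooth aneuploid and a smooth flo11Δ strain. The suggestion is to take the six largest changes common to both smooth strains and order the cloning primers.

Those promoters might only report Flo11 loss. Deleting FLO11 alters many genes, its own regulators included, and an aneuploid that represses it can follow suit, while smoothness alone may change little.

Before ordering, I'll profile cis3Δ alongside the others. It has support from just one background, so I'll check that ours is equally smooth and keeps most FLO11 expression. I'll choose only promoters whose genes shift by similar amounts in every smooth strain, including the quietest. If fewer than six qualify, we will build fewer reporters.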